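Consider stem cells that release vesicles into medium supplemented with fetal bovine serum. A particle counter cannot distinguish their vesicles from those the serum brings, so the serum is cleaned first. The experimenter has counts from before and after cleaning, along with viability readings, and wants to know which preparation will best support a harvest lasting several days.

Ranking by cleanliness and viability would approve 100 kDa ultrafiltration, although cells can survive in that filtrate while barely multiplying.

The harvest depends on cell number, which depends on what the serum still supplies. As a rough guide, let S = s × r, where s is the percentage of original serum in the medium and r is the fraction of protein remaining.

A 100 kDa membrane stops growth factors and other proteins along with vesicles, leaving r near one eighth. Thus 5% serum gives S of about 0.6%, and doubling it gives little more than 1%.

Polyethylene glycol (PEG) precipitates particles about as thoroughly but leaves r near one half. Even after dilution lowers s from 5% to 4%, S is about 2%.

Therefore, mix 25 mL of sterile 50% w/v PEG 6000 into 100 mL of serum, hold overnight at 4°C, and centrifuge for 30 minutes at 1,500 × g. Use the sterile-filtered supernatant at 5%.

Total protein is only a proxy, and this recipe is lightly tested. Verify it by counting cells against dilution-matched untreated serum throughout the collection period.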